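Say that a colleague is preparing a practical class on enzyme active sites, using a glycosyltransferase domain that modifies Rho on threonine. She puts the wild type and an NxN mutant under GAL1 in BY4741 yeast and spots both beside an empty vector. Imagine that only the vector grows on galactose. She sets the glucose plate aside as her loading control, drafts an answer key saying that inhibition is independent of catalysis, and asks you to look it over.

The answer key goes beyond her evidence. Two blank rows on galactose leave the role of catalysis open. With some tyrosine-modifying Rho glycosyltransferases in another yeast strain, galactose stops both wild type and mutant, yet on glucose the wild type is inhibited and the mutant grows. Whether a threonine-modifying enzyme in BY4741 does this is unknown, so she should check the plate she set aside. If its wild-type row is thin, that may be her result, though anyone expecting a loading control would blame the pipette.

For the class version, she should work as follows.

1. Make fresh transformants of all three constructs and keep them in selective glucose medium.
2. Bring each suspension to an A600 of 1.0 and prepare fivefold serial dilutions. Equal loading rests on this adjustment.
3. Place 4 µL of every dilution on selective glucose and galactose agar, with the three constructs together on each plate.
4. Grow the plates at 30 °C for three days, or up to five if needed.
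5. Look at the vector on both sugars, and correct the strain or medium if it fails.
6. Compare wild type and mutant on glucose. If only wild type is inhibited, score that plate. If both grow normally, score galactose. Should galactose again stop both with no separation on glucose, weaker induction is the first thing to try.
7. Induce briefly and compare the amounts of the two proteins, because a mutant could grow better simply by being less abundant.

If either sugar shows an inhibited wild type beside a growing, comparably expressed mutant, the key should say that inhibition under that condition depends on catalysis. Until then, she should strike out "independent of catalysis" and go back to the glucose plate.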